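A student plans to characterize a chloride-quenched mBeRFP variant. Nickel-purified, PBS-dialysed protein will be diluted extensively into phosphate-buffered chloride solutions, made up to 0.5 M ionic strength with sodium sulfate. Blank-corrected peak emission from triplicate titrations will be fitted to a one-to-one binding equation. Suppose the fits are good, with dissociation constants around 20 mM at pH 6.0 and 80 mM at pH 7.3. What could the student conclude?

Let's start with where this titration comes from. It is the standard approach for halide-sensitive GFP and YFP variants, and it relies on a soluble protein with one dominant site, fluorescence that tracks occupancy, and a balancing salt that stays out of that site. Our protein comes from a red lineage but has the same kind of barrel. At a fixed wavelength and pH, its free and bound forms still contribute additively, and dilute protein cannot deplete millimolar chloride. With a fitted plateau, any unresponsive fraction just adds a constant.

The assumption we should examine most is that sulfate is inert, since we have up to roughly 0.16 M and remove it as we add chloride. If it competed, we would underestimate chloride affinity and could still get good fits. But it would need a dissociation constant near or below that concentration to matter much. Sulfate is large, doubly charged and costly to dehydrate, so it is a poor candidate for a buried halide pocket, and nothing here points to such binding.

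We also carry over chloride from PBS, which contains about 140 mM. A hundredfold dilution leaves about 1.4 mM, small beside 20 mM and far too little to create a fourfold difference.

So we can conclude that the variant binds chloride about four times more tightly at pH 6.0 than at pH 7.3, with apparent dissociation constants of 20 and 80 mM in this medium. That is consistent with one site whose binding is favoured by protonation, although it does not identify the protonated group. To use it as a sensor, we would need to know the pH and calibrate under the intended conditions.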